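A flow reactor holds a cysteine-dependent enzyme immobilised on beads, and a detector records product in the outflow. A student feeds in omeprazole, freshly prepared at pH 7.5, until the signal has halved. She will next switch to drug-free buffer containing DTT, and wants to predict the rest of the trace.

Question 1: Must the signal climb back?

No, it may stay near half. Acid-activated omeprazole forms reducible disulfides, but unacidified drug can form DTT-resistant adducts, probably through a carbon-sulfur bond at benzimidazole C2.

Question 2: Would levelling off demonstrate reversal?

No. Removing or quenching drug merely prevents further modification. Reversal requires a rise.

Question 3: How should she check, given that evidence across enzymes is scarce?

She should compare activity and free thiols on thoroughly washed beads before and after 15 minutes in 5 mM DTT. If neither increases, she should suspect a resistant adduct.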